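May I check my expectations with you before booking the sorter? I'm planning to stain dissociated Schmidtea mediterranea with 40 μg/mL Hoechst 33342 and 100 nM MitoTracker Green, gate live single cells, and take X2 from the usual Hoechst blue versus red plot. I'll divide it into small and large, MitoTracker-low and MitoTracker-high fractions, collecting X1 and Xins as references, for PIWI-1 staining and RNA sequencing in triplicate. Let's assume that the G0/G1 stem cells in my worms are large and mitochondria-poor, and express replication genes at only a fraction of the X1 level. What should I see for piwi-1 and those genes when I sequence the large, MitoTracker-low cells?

X2 is mostly cells with unreplicated DNA, a mixture of G0/G1 stem cells and postmitotic progeny. On your assumption, taking the large, MitoTracker-low ones enriches the stem cells, and they express piwi-1 strongly whether or not they are replicating.

I do wonder about early S-phase cells, because they sit close to 2C and selecting large cells could favour them. How many would it take to change the picture? As a rough illustration, if the G0/G1 cells express replication genes at a quarter of the X1 level, 10% contamination with X1-like cells raises that to about a third. To approach X1, the fraction would have to consist largely of replicating cells, which is unlikely when your Hoechst gate already removes most of them. Nor could a small minority supply an X1-like piwi-1 level, and your PIWI-1 staining will show whether most cells are bright. A little carry-over would just narrow the gap in replication genes.

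So you should see high piwi-1, approaching the X1 level, well above Xins and above the MitoTracker-high X2 fractions. Replication genes such as pcna, the mcm family and ribonucleotide reductase should be clearly lower than in X1, though detectable and probably above Xins. That combination is what you'd expect from stem cells in G0/G1.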